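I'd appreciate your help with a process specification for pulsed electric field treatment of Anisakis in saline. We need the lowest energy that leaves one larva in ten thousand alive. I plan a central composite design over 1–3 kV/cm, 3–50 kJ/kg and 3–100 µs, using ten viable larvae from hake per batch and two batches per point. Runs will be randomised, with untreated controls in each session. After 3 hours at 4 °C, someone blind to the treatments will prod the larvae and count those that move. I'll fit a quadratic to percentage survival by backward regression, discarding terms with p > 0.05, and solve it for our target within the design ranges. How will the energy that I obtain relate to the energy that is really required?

A larva entering the chamber may lie along the field or across it, coiled or extended, centrally or in a weaker region near an edge. Its injury depends on those accidents and on its own robustness. The specification concerns the luckiest, toughest larva in ten thousand, which will probably never appear among the few hundred tested.

During three hours in the cold, that larva may remain stunned and be counted dead despite being able to recover. Delayed deaths work the other way, but even rare recovery would matter at this target.

Its response then enters the regression. Backward selection may retain some noise, shifting the estimate either way, but perfect selection would leave a larger problem. Twenty larvae resolve survival in steps of 5%. A setting that spares 1%, a hundred times the target, produces no survivors about 82% of the time. On a percentage scale, solving for 0.01% is effectively finding where the quadratic crosses zero, which will be near where the small batches run out of survivors. Real survival continues to tail off beyond that point.

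The calculated energy will therefore most likely be substantially too low, corresponding to survival of perhaps a few percent. As a rough illustration, log-linear killing would require two to three times that energy, and a resistant tail more, possibly beyond 50 kJ/kg. The design should be used to locate promising settings with a binomial dose-response model. The specification then needs direct validation, allowing time for recovery: about 30,000 larvae with no survivors would support the target at 95% confidence.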